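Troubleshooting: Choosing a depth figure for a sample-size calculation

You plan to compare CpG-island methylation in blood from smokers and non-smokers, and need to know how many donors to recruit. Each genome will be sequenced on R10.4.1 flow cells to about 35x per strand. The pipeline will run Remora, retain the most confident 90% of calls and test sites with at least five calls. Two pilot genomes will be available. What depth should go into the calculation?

Use passing calls at your target islands. Confidence filtering pushes island sites below five calls disproportionately, so mean coverage overstates your power.

Fix one genome-wide threshold and tabulate total and passing calls per pilot site. For each genomic context, count sites that reach five before filtering but not afterwards, listing those already short separately.

If few targets are lost, report the loss and size the cohort on passing calls. If many are, recalculate using Rockfish, which keeps every call. Adopt it despite the computing cost, unless you must separate 5mC from 5hmC.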